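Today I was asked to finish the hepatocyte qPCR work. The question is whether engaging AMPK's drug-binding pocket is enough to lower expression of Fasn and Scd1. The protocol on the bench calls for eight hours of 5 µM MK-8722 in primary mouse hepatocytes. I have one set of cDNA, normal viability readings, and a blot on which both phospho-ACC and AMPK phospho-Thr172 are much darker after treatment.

A dark Thr172 band can come about in two ways here. Bound drug can protect the site from phosphatases, or excess drug can hinder mitochondria and let AMP build up. Five micromolar is high enough for the second route to matter, even in viable cells, so this cDNA may exaggerate what the pocket alone does.

The dose is therefore the first thing to fix. I will run half-log steps from 0.1 to 10 µM for the full eight hours in our usual medium, alongside DMSO and phenformin as a stress reference. The qPCR gets repeated at the lowest step where ACC and raptor are well phosphorylated and Thr172 still resembles DMSO. About 1 µM is my starting guess, but short treatments of other cells may be a poor guide to hepatocytes.

Deleting AMPK would not resolve this, because either route runs through it. Instead, I will check oxygen consumption at my chosen dose. ATP alone could look reassuring simply because activated AMPK helps to maintain it.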